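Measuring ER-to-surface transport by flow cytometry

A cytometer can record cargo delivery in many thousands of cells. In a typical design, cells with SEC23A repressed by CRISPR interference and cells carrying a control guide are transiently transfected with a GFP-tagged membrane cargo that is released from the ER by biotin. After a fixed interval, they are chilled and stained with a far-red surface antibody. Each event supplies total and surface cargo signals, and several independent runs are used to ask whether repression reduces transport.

A narrow gate on moderate GFP, or one median for all positive events, can make this experiment look negative. The remaining paralog, SEC23B, probably suffices for the modest loads most cells carry, leaving the deficit to emerge mainly in the bright tail.

Set detector gains to keep that tail on scale, and retain all live, single, GFP-positive events, including those negative for surface stain. If surface signal levels off at high GFP, titrate the antibody to exclude a staining limit, but keep those events, because export capacity may be limiting there.

Draw three GFP gates on each run's control, for example the lowest 40%, the next 40% and the highest 20%, and copy them unchanged to the repressed sample. Compute background-corrected far-red/GFP per event. For every gate, report R = repressed median / control median, designating the highest gate as primary in advance. Across runs, test log R against zero for inhibition, and log R(high) − log R(low) for load dependence.

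These boundaries are only a starting point, so confirm that the conclusion survives moving them and that GFP within each gate is similar between samples. A defect at high load does not establish one for endogenous cargo.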